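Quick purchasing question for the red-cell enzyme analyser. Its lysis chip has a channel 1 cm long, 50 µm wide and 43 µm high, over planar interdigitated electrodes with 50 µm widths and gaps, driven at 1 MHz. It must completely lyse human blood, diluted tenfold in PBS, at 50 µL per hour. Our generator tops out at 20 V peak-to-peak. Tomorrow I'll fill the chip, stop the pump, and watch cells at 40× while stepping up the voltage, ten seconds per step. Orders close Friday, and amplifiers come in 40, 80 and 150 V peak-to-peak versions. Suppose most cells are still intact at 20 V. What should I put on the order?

Intact cells tomorrow could mean too little field, but they could also reflect the test conditions. At 20 V peak-to-peak, you have about 2 kV/cm peak across each gap, and more at the electrode edges. That induces roughly 1 V across a red-cell membrane, which is already in the poration range. At 1 MHz in PBS, neither membrane charging nor electrode polarisation should take much of it away.

The field does weaken towards the ceiling, where negative dielectrophoresis tends to push cells, although electrothermal circulation can bring them back down. More importantly, a porated cell need not burst promptly. In still PBS it can keep its outline and haemoglobin while it slowly swells, so ten seconds of watching may score it as intact.

Your working chip treats cells differently. The channel holds about 22 nL, so transit takes about 1.5 seconds. That shorter exposure might make the stopped test seem generous, but flow carries each cell past about a hundred electrodes and their strong edge fields, whereas a stationary cell can sit in a field minimum. Flow also supplies a wall shear rate near 1,000 per second. That is harmless to healthy cells but could help rupture porated ones. Stopping the pump removes both effects, so survival would not establish that you need more voltage.

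Extra voltage also has a cost, because heating rises with its square. In PBS, a rough estimate gives a local rise of up to 15 °C at 20 V, 60 °C at 40 V and well past boiling at 80 V. A good heat-sinking substrate would reduce those figures, but even the smallest amplifier risks damaging your enzymes.

Put no amplifier on the order. I think 20 V is more likely than not to suffice under flow, though complete lysis is unproven, and intact cells with the pump stopped would not change that view. Run tomorrow's test at 20 V with the pump at 50 µL per hour, and judge lysis by counting intact cells in the collected outflow against a voltage-off sample.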